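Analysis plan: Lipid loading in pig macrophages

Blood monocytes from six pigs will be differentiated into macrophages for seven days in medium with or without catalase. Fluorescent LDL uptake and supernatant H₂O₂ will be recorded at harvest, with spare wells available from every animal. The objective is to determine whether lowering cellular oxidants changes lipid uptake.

The obvious analysis regresses uptake on medium H₂O₂, but that could invert the interpretation. Prolonged scavenging can raise intracellular oxidant signal in human dendritic cells, apparently through increased production. That evidence is limited and may not extend to pig macrophages. We will therefore also calculate each animal's treated/untreated ratio of background-subtracted CellROX medians in the same cultures. Both arms will receive vehicle or a nontoxic, signal-lowering dose of MitoQ. Higher fluorescence with catalase, together with reversal of its uptake effect by MitoQ, will implicate increased intracellular oxidants. Mimicry or enhancement will favour oxidant loss.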